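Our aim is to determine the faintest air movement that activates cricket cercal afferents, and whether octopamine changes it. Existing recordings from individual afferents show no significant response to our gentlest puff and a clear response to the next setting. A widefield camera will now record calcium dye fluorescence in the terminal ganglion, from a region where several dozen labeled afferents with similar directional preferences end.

We will retain the gentlest puff, since summing many axons can reveal responses that individual recordings miss. Best-case detectability will be estimated as Δr√N/σ, using a plausible rate increase within the electrode confidence interval (Δr), the axon count (N) and the trial-to-trial standard deviation of firing rate (σ). This benefit is unverified here, and shared or optical noise could erase it. We will therefore test whole-region ΔF/F, averaged per cricket, against still air across puff strengths. Octopamine effects will be judged alongside spike-versus-strength curves, because terminal calcium can change without firing changing.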